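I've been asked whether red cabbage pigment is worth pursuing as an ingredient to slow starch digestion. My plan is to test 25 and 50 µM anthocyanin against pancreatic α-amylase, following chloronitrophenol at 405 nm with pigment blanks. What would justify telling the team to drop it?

Flat or raised rates wouldn't be enough. Black carrot extract gives those despite blanking, yet inhibits at 100 µM by calorimetry, and cabbage might do likewise. Findings vary among labs, so I'll compare product standard curves with and without my pigment.

Regardless of those curves, I'll retest any such result by isothermal titration calorimetry, injecting enzyme once into substrate with and without 100 µM anthocyanin. Cyanidin-3-glucoside at the same verified dose will be my benchmark. If the cabbage pigment lowers the initial power and lengthens the reaction, I'll recommend keeping it.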